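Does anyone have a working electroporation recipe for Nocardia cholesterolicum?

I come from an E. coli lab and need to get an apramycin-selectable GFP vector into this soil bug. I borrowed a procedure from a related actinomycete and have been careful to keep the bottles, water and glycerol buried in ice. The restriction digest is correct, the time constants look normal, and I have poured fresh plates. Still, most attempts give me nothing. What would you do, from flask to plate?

Take your wash solutions out of the ice bucket. In this species, keeping everything cold can cause heavy clumping and poor transformation. Buried cells probably see little plasmid and an uneven field, and a normal time constant will not reveal that. Even a close relative's procedure may not transfer.

Here is the whole recipe.

1. Seed 100 mL of brain heart infusion (BHI), supplemented with 1% glycine and 0.25% Tween 80, with 1 mL of overnight culture. Grow at 30 °C and 200 rpm to roughly OD600 1.2.
2. Go straight to the centrifuge without icing, and spin for 10 minutes at 2,400 × g and 15 °C.
3. **Do all four washes at room temperature**, using deionized water three times and then 10% glycerol once. Keep the spin speed and time unchanged. There is no established volume, but 50 mL is sensible. Look for lumps that refuse to disperse each time.
4. Suspend the cells in 0.75 mL of 10% glycerol. Now put them on ice and use them right away, as freezing has not been validated.
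5. Mix 40 µL with 5–6 µg of plasmid. Use a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω.
6. Add 400 µL of BHI and allow two hours at 30 °C. Spread on 50 µg/mL apramycin and wait three to five days.
7. Make sure that cells pulsed without DNA give no colonies. Check candidates by PCR, and give negatives a second try.

Don't expect E. coli numbers. This advice comes from limited experience with one strain, so nobody can promise you a particular gain. If you still see lumps and few colonies, compare both wash temperatures on halves of one culture before touching the pulse. Match their densities and final chilling, look at them under a microscope, and work out colonies ÷ (µg of DNA × fraction plated). Then repeat with new cultures.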